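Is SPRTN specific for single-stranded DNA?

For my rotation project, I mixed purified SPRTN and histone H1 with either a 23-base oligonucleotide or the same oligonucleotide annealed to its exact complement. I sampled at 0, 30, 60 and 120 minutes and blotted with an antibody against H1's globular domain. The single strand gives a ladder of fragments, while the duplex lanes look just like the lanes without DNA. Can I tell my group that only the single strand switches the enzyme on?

Best answer: Watching for lower bands on a western is the standard approach, but it misses cuts near a protein's end. Duplexes like yours do activate SPRTN, mostly to shave roughly 2 kDa off H1's C-terminal tail. What remains has your epitope and about 90% of the mass, so it can pass for uncut H1.

Repeat with a single Cy5 on a C-terminal cysteine, washing out unattached dye. Use Tris-Tricine, stop before the front runs off, and image the unstained gel. A tiny fluorescent peptide building up beyond your DNA-free and enzyme-free controls means activation.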